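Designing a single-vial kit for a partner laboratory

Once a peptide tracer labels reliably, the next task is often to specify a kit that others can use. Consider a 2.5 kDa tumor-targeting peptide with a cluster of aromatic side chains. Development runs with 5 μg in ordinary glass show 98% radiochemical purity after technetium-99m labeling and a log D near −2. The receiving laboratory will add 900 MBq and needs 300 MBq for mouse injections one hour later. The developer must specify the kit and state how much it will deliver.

A kit's output is given by usable activity = starting activity × recovery × radiochemical purity × decay factor. With a one-hour decay factor of 0.89, this kit needs a recovery of nearly 40%. The development data say nothing about that term, because chromatography examines only material in solution.

A few micrograms of a peptide with hydrophobic regions can lose more than four fifths of its activity to untreated glass, even when the complex is hydrophilic overall. Calculations from typical surface capacities may predict half that loss or less. The kit should therefore be provisionally rated below about 160 MBq, well short of the requirement. Its specification is developed in five steps.

First, adopt silanized glass as the starting container.

Second, prepare vials with 5, 15 and 30 μg, together with an untreated comparator, using the volume and heating the recipient will use. Measure the withdrawn solution and the emptied container. Recovery equals withdrawn activity, corrected for decay, divided by starting activity.

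Third, match mass to activity. The amount in nmol is 1000 × μg / molecular weight, and MBq per nmol equals GBq/μmol. A 15 μg fill is 6 nmol and gives 150 GBq/μmol here. Users needing less should take a portion of a whole batch, since smaller fills encourage adsorption.

Fourth, establish the acceptable molar activities by biodistribution, documenting peptide mass per animal, before prescribing any removal of unlabeled peptide. Moderate carrier probably masks sites outside the tumor, whereas excess blocks the tumor itself. Either extreme can roughly halve uptake.

Fifth, fix a fill that gives consistent recovery within that range, and verify it with the full 900 MBq.

These expectations come from narrow evidence. Silanization and carrier do not guarantee complete recovery, and an optimum cannot be assumed to transfer between tracers or tumor models. Where ordinary glass already gives high measured recovery, it may be retained.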